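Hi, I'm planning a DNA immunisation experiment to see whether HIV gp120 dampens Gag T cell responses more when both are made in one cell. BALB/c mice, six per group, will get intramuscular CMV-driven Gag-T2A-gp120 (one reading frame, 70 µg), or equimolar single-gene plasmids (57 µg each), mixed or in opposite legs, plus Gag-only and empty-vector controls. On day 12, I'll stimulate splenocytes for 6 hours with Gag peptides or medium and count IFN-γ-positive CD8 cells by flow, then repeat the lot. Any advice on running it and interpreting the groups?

The natural reading is that weaker Gag responses with Gag-T2A-gp120 than with the mixture mean that guaranteed co-expression strengthens suppression. Mixed versus opposite legs tests local interference, and opposite legs versus Gag alone tests a systemic effect. Mixed plasmids will enter some of the same cells, so similar suppression in the linked and mixed groups would still fit a same-cell mechanism.

Give the Gag-only group the same 57 µg of Gag plasmid, and balance total DNA and injection sites with empty vector. Include the dominant H-2Kd peptide AMQMLKETI if it matches your Gag, add brefeldin A after the first hour, gate on live CD3-positive CD8 cells, and subtract each mouse's medium background. Analyse the two runs with experiment as a blocking factor.

What could undo that reading is the linked construct simply making much less Gag. However, you have matched the promoter and gene copies, and Gag comes first, so it is translated before any ribosome drop-off at T2A. Skipping is usually efficient, and the short residual tag leaves Gag's epitopes intact. Assuming the usual codon-optimised genes, I'd expect modest expression differences, and at these generous DNA doses T cell responses generally change less than proportionally. A routine blot of transfected cells will document expression and separation.

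The straightforward reading holds: a marked, repeated extra drop in the linked group would support stronger dampening when one cell makes both proteins.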